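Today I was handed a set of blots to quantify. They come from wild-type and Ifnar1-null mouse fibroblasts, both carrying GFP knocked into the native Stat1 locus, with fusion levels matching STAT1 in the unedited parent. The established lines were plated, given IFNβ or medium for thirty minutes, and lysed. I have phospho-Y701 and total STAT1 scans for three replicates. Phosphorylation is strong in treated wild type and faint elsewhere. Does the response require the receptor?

Seeing tagged STAT1 makes me ask how it was expressed. When a transient plasmid drives it far above normal abundance, Y701 can become phosphorylated in some systems even without the type I receptor. That can flatten induction and make an unresponsive line seem healthy.

Here, though, the fusion comes from the native locus at the normal level, and the cells went straight from plating to treatment. There is no excess STAT1, and no freshly introduced DNA to provoke interferon secretion. I have no reason to titrate anything or ask for a different experiment.

I'll do ordinary densitometry. After checking for saturation and subtracting local background, I'll divide phospho-Y701 by total STAT1 in each lane, then divide treated by untreated within each genotype and replicate. If the resting bands are too faint to measure reliably, I'll report the normalized intensities, since a tiny denominator would make the fold change unstable.

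Provided the numbers agree with the scans, I'll write that IFNβ-induced STAT1 phosphorylation in these cells requires IFNAR1.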